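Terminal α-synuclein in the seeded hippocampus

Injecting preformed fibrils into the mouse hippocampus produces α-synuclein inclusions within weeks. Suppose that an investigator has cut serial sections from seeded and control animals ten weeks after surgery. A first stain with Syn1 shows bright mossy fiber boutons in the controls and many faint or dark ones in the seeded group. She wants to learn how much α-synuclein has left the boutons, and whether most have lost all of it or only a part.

Measure the loss with two antibodies whose epitopes lie far apart, at least one of them outside the fibril core. Syn1 binds residues 91–99 at the core's margin, where aggregation may obstruct it, so a dark bouton need not be an empty one. A suitable partner is Syn9027, which binds residues 130–140. Test both on knockout tissue if it is available.

Prepare three adjacent series from every animal. Stain the first for vGluT1 and Syn1, and the second for vGluT1 and the C-terminal antibody. Keeping them apart prevents cross-detection of primaries raised in the same host. Use the third to confirm pathology with pSer129, whose antibody could otherwise compete for the C-terminus.

Segment boutons from the vGluT1 channel alone, and count their density to detect any loss of the boutons themselves. Measure background-subtracted α-synuclein intensity in each. Derive a positivity threshold for each antibody from its own negative control and apply it unchanged to both groups. After averaging within animals, report each antibody's positive fraction and its intensity loss:

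Percent loss = 100 × (1 − seeded mean / control mean)

Check that the antibodies label comparable fractions of control boutons, since a mismatch suggests unequal sensitivity. Repeat the scoring over a range of thresholds.

Give the two intensity estimates first. They may be close even when the fall in positive boutons is several times larger with Syn1. A decrease with both antibodies supports depletion, while additional loss with just one should be described as possible masking.

The evidence behind this interpretation is slim, and affinity or threshold choice may explain some disagreement. Make the comparison in your own tissue instead of borrowing a correction factor. Remember also that truncation can remove the C-terminal epitope. Finally, neither antibody is selective for soluble protein, so claims about solubility require biochemical fractionation.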